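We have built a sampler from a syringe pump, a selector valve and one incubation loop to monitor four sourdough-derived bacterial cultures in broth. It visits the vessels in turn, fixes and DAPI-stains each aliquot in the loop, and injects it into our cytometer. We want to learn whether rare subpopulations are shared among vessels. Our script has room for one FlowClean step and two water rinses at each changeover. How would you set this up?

Fill the cleaner reservoir with 1% FlowClean, made from 2 mL cleaner and 198 mL ultrapure water. At every changeover, pump it through the shared valve passages, syringe, loop and injection line, and then do both rinses with ultrapure water.

Resist going stronger. Undiluted product offers little more cell removal than water, and even a 10% solution can shift DAPI patterns, probably because residual enzyme and detergent sit with the next aliquot.

Your rare populations need particular care. Allow for about 1–4% carryover, as this wash will not deliver 0.1%. An abundant population in one vessel can therefore appear as a rare one in the next. Confirm any such finding with a manually prepared aliquot.

The dilution has not been established for your hardware, so test it first. Process each culture and ultrapure water alternately, about ten times, with full staining. Divide each blank's cell concentration by that of the culture before it and multiply by 100. Also check that DAPI and forward-scatter patterns agree with manual and water-wash preparations as closely as replicates do.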